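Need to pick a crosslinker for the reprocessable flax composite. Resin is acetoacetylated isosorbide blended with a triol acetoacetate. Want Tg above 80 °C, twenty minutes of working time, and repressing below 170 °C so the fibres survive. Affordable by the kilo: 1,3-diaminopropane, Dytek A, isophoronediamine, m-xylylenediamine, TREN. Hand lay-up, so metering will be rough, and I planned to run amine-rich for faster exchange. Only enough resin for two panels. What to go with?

Go with isophoronediamine. Its rigid ring gives you the best chance of clearing 80 °C, and one of its amines is more hindered, which delays gelation. It also evaporates little during lay-up. The trade-off is slower exchange, so repressing is the thing to prove first.

Run only slightly amine-rich, about 1.05 to 1.10 primary amines per acetoacetate. A large excess lowers Tg, increases water uptake and can attack the esters during pressing, while a deficit makes exchange sluggish. Calculate with 85 g per mole of amine groups, because the epoxy datasheet value of about 43 would give you half what you need. Preweighing both parts into paired cups takes the roughness out of metering.

Before committing a panel, make 5 g trials at 1.0, 1.1 and 1.2, with a scrap of flax in each. Time the gel, measure Tg both dry and after room conditioning, and repress cut pieces at 160 °C for 30 minutes. A full pot will heat up and gel sooner, so mix small lots and pour them into a shallow tray. More isosorbide acetoacetate relative to triol should lengthen working time.

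If the pieces won't weld and you have Tg to spare, replace a quarter to a half of the amine with m-xylylenediamine, accepting a shorter pot life. Dytek A is another option for blending, but costs more Tg. TREN is likely to gel too quickly, and 1,3-diaminopropane is too fast and volatile for open lay-up. It is also a poor one to run amine-rich, since a sizeable excess probably caps acetoacetates as cyclic aminals, costing Tg that a postcure won't restore.

The cure releases one water per linkage, which is your main risk of voids. Dry the flax at 80 °C just beforehand, let the laminate gel at room temperature, then give it a few hours at 60 to 80 °C under vacuum with perforated film and breather. Postcure at 120 to 130 °C to steady weight, and dry it again before repressing. Make and test the first panel before mixing anything for the second.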